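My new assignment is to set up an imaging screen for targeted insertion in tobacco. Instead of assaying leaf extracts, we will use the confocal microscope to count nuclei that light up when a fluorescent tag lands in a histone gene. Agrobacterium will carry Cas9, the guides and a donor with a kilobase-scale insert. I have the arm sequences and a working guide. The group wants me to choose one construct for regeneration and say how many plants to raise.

The microscope can only rank the donors I give it, so the main decision comes at cloning. My instinct is to put a promoter before the left arm, as though I were expressing a gene. But U6 can be useless there and give a severalfold gain from the other end. Missing that could push me toward a basic donor that yields no edited plants.

I will therefore make three versions. One has no promoter, one has U6 outside the left arm reading forward, and one has U6 outside the right arm reading antisense to the tag. Guide sites around each complete module will release it from the T-DNA. Early polymerase III termination does not disqualify U6, because a partial transcript may be enough to open the duplex.

The tag needs to be in frame and contain an intron. I will keep nuclease, guides and imaging settings constant, score fluorescent nuclei per leaf area two days after infiltration, and divide by the promoterless score. I want at least three independent experiments. A ratio near one goes in my notebook against that position and orientation only. The highest-scoring donor goes forward, or the right-end one if screening falls through.

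I could also add staggered-cutting vCas9 and tether the donor, using piggyBac terminal repeats around it and integration-defective transposase on the Cas9 C-terminus. An N-terminal fusion impairs cutting. I must not multiply the separate gains when budgeting.

For a 95% chance of at least one event, I need ln(0.05)/ln(1−p) plants, or about 100 if the stable frequency p is 3%. I will sequence both junctions from outside the arms, verify the full insert, and follow segregation in progeny.

Support for the right end is limited, and position has not been separated from direction. Before crediting transcription for any gain, I would need an inactive-promoter control.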